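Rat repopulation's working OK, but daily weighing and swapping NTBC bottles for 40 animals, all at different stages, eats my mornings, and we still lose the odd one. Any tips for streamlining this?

The biggest saving is putting everyone on one or two fixed calendars. It may also cut deaths, because weight tracks liver injury poorly in these rats and can prompt rescue too late.

1. Pilot seven days at 0.2 mg/L NTBC and four at 5 mg/L. Never extend the low phase because a rat looks well, as even two extra days can kill. Synchronise animals by extending time on full dose, and keep the end of the low phase away from weekends where possible.
2. Rack cages by schedule, colour-code the bottles and prepare NTBC water weekly from frozen stock aliquots.
3. Connect a balance and microchip reader to a spreadsheet that flags loss from each rat's recent peak, or stalled growth in youngsters.
4. With your vet's agreement and protocol approval, weigh twice weekly, keeping daily weights for the late low phase, early recovery and flagged rats. Still look at everyone daily.
5. Set one early rescue rule, such as 10% loss or any hunching, prompting NTBC, wet food and warmed fluids. Give that NTBC by mouth, typically 1 mg/kg, because sick rats often drink too little for a bottle swap to work.

Colonies may differ, so try this on a few cages for two cycles first, measuring ALT and AST as each low phase ends. Also check when your past deaths occurred. If they cluster in early cycles or poorly repopulated rats, give those animals their own gentler schedule.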